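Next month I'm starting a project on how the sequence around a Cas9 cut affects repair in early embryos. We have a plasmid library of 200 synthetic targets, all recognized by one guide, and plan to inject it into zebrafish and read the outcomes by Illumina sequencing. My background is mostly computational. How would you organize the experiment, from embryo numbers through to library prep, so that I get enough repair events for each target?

Plan to extract DNA from isolated nuclei, because cytoplasmic plasmid probably escapes editing and can take up most of your reads. I'd start with four replicates of about 100 embryos, each from a separate clutch, plus a no-guide pool, aiming for 1,000 independent repair events per target per replicate. The gain from isolating nuclei is uncertain, so first run a 50-embryo pilot comparing nuclear and total DNA. The edited fraction and molecules recovered will set your scale.

Before injecting, sequence the library to check evenness and synthesis errors. Each target needs a barcode beyond the reach of common deletions, ideally 50 bases or more from the cut, since repair can erase its identity.

Have an experienced injector deliver 10 pg of plasmid into the cell at the one-cell stage, then roughly 500 pg (3 fmol) of Cas9 preassembled with guide into the yolk, about twice the dose for ranking genomic guides. Inject them separately, or use Cas9 mRNA, so that cutting doesn't begin in the needle. Ten picograms of a 4 kb plasmid is about two million copies, so recovery and editing will limit you more than input. Include a few embryos with a tyr guide, scoring pigment loss at two days, as a delivery control.

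Collect healthy embryos at about 24 hours, dechorionate, rinse and homogenize in batches of 20 in ice-cold isotonic buffer. At 4°C, pellet at 10,000 × g for 8 minutes, then resuspend and spin through 1 M sucrose twice, at 5,000 × g for 8 minutes. Digest the nuclear pellet with proteinase K and heat-inactivate. Avoid minipreps, which lose the concatemers that injected plasmid forms. If editing is still low, try DpnI to remove unreplicated bacterial plasmid. This needs a GATC within the amplicon, away from the cut.

Use shared primers for a roughly 250 bp amplicon. Add unique molecular identifiers (UMIs) in two initial cycles, clean up, then amplify and index with as few cycles as possible to limit chimeras. Sequence paired 150-base reads with 10 to 20% PhiX. At 5% editing, your goal needs four million molecules, or about 20 million reads, per replicate, and more if the library is uneven.

Plasmid replication can inflate UMI counts, so judge coverage by agreement between replicates too. If you need chromosomal repair, integrate the library with Tol2, accepting far fewer events per embryo. Either way, check your main findings at several endogenous sites.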